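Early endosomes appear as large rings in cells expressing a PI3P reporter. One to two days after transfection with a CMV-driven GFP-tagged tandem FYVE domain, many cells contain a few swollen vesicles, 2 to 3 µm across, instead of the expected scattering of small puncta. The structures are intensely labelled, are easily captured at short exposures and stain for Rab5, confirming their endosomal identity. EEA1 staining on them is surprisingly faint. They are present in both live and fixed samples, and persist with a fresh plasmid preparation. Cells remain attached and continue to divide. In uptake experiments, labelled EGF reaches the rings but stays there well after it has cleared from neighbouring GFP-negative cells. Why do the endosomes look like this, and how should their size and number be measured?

The rings are almost certainly an artefact of reporter overexpression. Tandem FYVE binds PI3P tightly and, at high levels, displaces endogenous effectors and disrupts endosome sorting and maturation. That explains the swelling, faint EEA1 and retained EGF, so measurements from these cells will not describe normal endosomes. To confirm it, plot endosome diameter against total cellular GFP, which should rise together.

- For size and number alone, omit the reporter and stain untransfected cells for endogenous EEA1 or Rab5.
- For live imaging, use five to ten times less plasmid, image after 6 to 16 hours and choose the dimmest usable cells. If rings persist, use a weak promoter or an inducible stable line.
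- For PI3P in fixed cells, stain with a purified recombinant FYVE probe after fixation.

Accept an expression level only if EEA1 staining, endosome size and EGF clearance match those of GFP-negative neighbours, and set that brightness cutoff before comparing conditions.

Then collect unsaturated confocal stacks at about 0.3 µm spacing with identical settings. Subtract background, segment in 3D and separate touching objects by watershed. Report count and median size per cell for about 30 cells in each of three experiments. Many normal endosomes are near the diffraction limit, so report integrated intensity too, and use super-resolution or electron microscopy if true diameters matter.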